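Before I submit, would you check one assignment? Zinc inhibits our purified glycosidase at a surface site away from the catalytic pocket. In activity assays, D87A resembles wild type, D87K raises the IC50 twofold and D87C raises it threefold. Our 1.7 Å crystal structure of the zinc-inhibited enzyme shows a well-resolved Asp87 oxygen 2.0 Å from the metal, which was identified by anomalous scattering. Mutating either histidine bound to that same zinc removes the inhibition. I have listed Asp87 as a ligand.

Keep Asp87 on the list. Trouble arises when a contact exists only in a model and modest lysine or cysteine effects are used to excuse an unchanged alanine mutant. You have observed the contact directly, and the histidine mutants tie that zinc to inhibition.

Cite the structure for coordination, show the density and distance, and state that Asp87 is not required for inhibition. Some sites function after losing a ligand. Results differ across labs and systems, so confirm that your crystallisation and assay conditions are reasonably comparable, then submit.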